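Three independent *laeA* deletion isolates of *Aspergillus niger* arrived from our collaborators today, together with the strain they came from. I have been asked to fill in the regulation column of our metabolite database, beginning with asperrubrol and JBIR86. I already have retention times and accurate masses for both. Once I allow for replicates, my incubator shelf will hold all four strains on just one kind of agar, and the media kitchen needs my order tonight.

I need an agar on which production actually relies on LaeA. Yeast extract sucrose would give me the most compounds, but it allows both my targets, and atromentin too, to form without the regulator. All three isolates could agree and still leave me with misleading entries.

On Czapek yeast autolysate (CYA) agar that requirement holds, and little coverage is sacrificed, so I am ordering CYA. I will grow the four strains together, verify both peaks in the parent by LC-MS, and measure each isolate against it. Every entry will specify CYA.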